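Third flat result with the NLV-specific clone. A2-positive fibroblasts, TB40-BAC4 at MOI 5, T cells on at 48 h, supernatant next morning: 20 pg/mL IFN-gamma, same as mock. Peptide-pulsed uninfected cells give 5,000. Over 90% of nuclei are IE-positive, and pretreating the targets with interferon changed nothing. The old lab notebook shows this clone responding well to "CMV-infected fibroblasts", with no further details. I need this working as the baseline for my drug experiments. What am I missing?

My best bet is your virus strain. TB40-BAC4 lost US2 to US6 when the BAC cassette was inserted, but it retains US11, which degrades A2 heavy chains efficiently. NLV recognition can be at background when T cells go on at 48 hours, even with interferon. The notebook experiments may have used AD169, whose abundant pp65 probably lets presentation outrun evasion, so check the old stock records. Results with clinical-like strains vary between labs, so test timing, dose and effectors separately.

Next time, add the T cells at infection or 4 to 6 hours later, to catch pp65 delivered by incoming particles, and compare with 24 and 48 hours. Start with 20,000 fibroblasts and 20,000 to 50,000 T cells per well overnight, also sampling the early cocultures at 48 hours. Assay supernatants undiluted, except positive controls. Include the same dose of AD169 and of UV-inactivated TB40-BAC4, which delivers pp65 without expressing US11. At each time, stain for surface A2 with BB7.2 and peptide-pulse both infected and mock cells. Titrate the peptide from 1 micromolar to 1 picomolar, because saturating doses hide both A2 loss and a clone with poor avidity.

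Low A2 at 48 hours, with recognition of early or UV-virus targets, supports evasion. If those targets fail too, stain for pp65 alongside AD169, since IE positivity says little about antigen load. If the clone needs high nanomolar peptide, thaw an earlier vial or try a higher-avidity clone.

For a dependable 48-hour baseline, I would request AD169 and an established US2 to US11 deletion derivative, such as RV798. If you need TB40-BAC4 but not NLV, try an HLA-C*07:02-restricted IE-1 clone on matched fibroblasts such as MRC-5, since that allotype largely resists US11. Choose with your drug in mind, though. Early and UV-virus assays measure input pp65, as does much of the AD169 response, so they will largely miss effects of ganciclovir or letermovir. If the drug is meant to restore presentation, your flat result is the right baseline, and the deletion strain is your positive control.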